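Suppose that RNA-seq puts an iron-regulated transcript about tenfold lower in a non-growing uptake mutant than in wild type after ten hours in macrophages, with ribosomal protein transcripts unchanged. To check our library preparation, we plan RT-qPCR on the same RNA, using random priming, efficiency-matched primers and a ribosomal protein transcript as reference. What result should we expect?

Best answer. This resembles a known trap, in which the quantity of something is taken for the speed at which it is made. T cells that rapidly destroy labelled mitochondrial protein, for instance, falsely appear to synthesise little. With uptake mutants, normal ribosomal transcript levels can conceal a general failure to induce genes, making one regulon seem specifically controlled.

Your mutant may well be in that state. But the error arises only when you move from abundance to synthesis or regulation, and you are asking whether two methods agree about the same tube. Whatever produced that mixture of RNA, both measure the target relative to other transcripts in it.

Expect a decrease of roughly tenfold, seen as a normalised threshold cycle a little over three cycles later in the mutant, if the libraries are sound. Run the qPCR as planned and report the relative expression.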